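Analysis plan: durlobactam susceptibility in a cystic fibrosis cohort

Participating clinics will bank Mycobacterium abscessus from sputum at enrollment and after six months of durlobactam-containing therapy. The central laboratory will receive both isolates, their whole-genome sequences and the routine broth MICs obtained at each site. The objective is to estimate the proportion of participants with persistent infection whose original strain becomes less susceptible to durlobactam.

The primary endpoint will be measured by agar dilution. Site MICs will not determine classification, because resistant organisms, particularly those lacking PonA1, can shift twofold or less in broth despite a greater than sixteenfold rise on agar. Relying on them could yield a falsely low proportion.

Each pair will be run with a susceptible reference on 48-well 7H10 plates covering 1 to 128 mg/L in doubling steps, with growth controls. Wells will receive 15 µL of suspension at OD600 0.05. After five days at 37 °C, the MIC will be the lowest concentration without visible growth. Temperature and rules for faint growth will be validated in advance.

An event is defined as a six-month to enrollment MIC ratio of at least four in two independent runs. Growth at the top concentration will give a lower bound on that ratio. We will divide events by the number of pairs confirmed as genomically related. Disruption of *ponA1* will be recorded but not required.

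This definition is not a clinical breakpoint. Because supporting evidence comes from a single strain background and excludes Mueller-Hinton broth, we will also tabulate agreement with site results.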